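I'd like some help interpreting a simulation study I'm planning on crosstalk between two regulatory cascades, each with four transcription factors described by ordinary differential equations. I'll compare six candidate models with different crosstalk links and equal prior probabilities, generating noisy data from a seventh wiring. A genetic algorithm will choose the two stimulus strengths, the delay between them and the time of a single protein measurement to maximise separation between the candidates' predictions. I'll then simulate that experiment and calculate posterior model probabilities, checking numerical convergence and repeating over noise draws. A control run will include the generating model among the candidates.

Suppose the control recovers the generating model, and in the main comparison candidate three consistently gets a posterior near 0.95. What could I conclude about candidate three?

I first ask what that 0.95 is conditional on. It assumes that one of the six candidates generated the data, which I know is false here. The probabilities must still sum to one, so a candidate can dominate simply by missing the observation less badly than the others. With a single protein measurement, even a good fit says little about wiring.

Then I wonder whether the same candidate would win under another experiment. The genetic algorithm seeks conditions where the candidates disagree most, and the winner is roughly whichever prediction lies nearest the seventh model's output there. Each wrong wiring captures different parts of the true dynamics. Candidate three might be nearest at an early measurement with a short delay, and candidate five at a late one with a stronger second stimulus. To change the winner, the predictions only need to shift relative to the true output by a few noise standard deviations. In nonlinear cascades with adjustable doses and timings, I think that is quite likely, and the alternative winner could look just as decisive.

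Do the checks protect me? Repeating noise draws shows stability at that one design, and convergence shows that the calculation is sound. The control shows that the method works when the truth is available, but the true model matches under every design, which is exactly the property the six candidates lack.

So I would conclude only that candidate three best predicts this measurement, under this design and these parameter priors, among the six offered. I couldn't call it probably correct, closest in wiring or the best general approximation. I would repeat the comparison across many designs, including other high-scoring optimiser solutions, and map which candidate wins where. I would also check its absolute predictions against held-out time courses from the generator. Winning broadly would support it as a useful approximation, while switching winners would show that the design was deciding the selection.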